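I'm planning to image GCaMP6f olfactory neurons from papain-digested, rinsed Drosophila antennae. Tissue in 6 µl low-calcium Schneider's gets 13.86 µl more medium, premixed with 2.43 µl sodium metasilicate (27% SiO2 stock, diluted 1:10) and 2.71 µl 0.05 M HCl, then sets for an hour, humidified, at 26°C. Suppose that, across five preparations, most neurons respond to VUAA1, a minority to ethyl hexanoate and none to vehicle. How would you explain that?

Your mixture totals 25 µl, of which about 80% is medium, so I'd first check whether embedding imposes an osmotic shock. Diluting the Schneider's removes roughly 70 mOsm/kg. The additions return a few tens of millimolar sodium, about 5 mM chloride and roughly 50 to 60 mM silica, whose osmotic contribution shrinks as it polymerises. These changes largely offset one another, and humidification limits evaporation. The likely net shift is tens of milliosmoles, well short of what should disable these neurons.

Silicate is also alkaline, and the acid neutralises only part of it, leaving the rest to the medium's buffering. The final pH is worth knowing, since it could affect response amplitudes. However, serious alkaline or osmotic injury should give you persistently bright, silent or indiscriminately responsive cells. Neither readily explains responses that depend on the ligand, with none to vehicle.

I'd explain your pattern by receptor expression. VUAA1 directly activates channels containing Orco, the co-receptor shared by all odorant receptor neurons, which make up most antennal olfactory neurons. Ethyl hexanoate needs a suitable tuning receptor, such as Or22a, which only a subset express. The silent vehicle argues against solvent or application artefacts. Cells that ignore VUAA1 may be damaged or, if your driver labels them, Orco-negative neurons using ionotropic or gustatory receptors. The preparation thus appears to preserve functional receptors and odour selectivity through digestion and embedding.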